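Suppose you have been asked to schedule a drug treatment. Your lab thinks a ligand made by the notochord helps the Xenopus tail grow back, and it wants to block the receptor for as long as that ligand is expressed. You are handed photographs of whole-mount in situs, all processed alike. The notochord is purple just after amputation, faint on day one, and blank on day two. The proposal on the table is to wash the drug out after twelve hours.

Before you approve that schedule, ask what else changed between those photographs. The wound closed. Reagents run readily into a severed notochord, but once epithelium covers the end, they struggle to enter. Even a steadily expressed gene could give you this series. You might remove the drug while the ligand is still being made, see normal regrowth, and wrongly dismiss the pathway.

So repeat the staining, and let the hardest specimens, the healed ones, dictate the protocol. Digest them with proteinase K for fifteen minutes, having piloted a concentration that spares the blastema. Let every wash in PBS with 0.2% Tween run ten minutes. Then leave them in BM Purple with levamisole for about twenty-four hours, unless the sense controls begin to color. If they are blank after a few hours, you cannot conclude anything yet.

I should warn you that experience with this recipe is narrow, and it has not been shown to make access equal. Check the late stages by hybridizing on sections or with a reporter. If the transcript persists through day two, your treatment should cover day two.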